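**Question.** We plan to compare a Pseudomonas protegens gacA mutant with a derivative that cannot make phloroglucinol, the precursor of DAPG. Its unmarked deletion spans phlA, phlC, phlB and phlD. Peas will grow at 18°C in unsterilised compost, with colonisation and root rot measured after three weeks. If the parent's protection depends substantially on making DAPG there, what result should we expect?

**Best answer.** A knockout judged only by plant health raises the question of whether the missing function could be supplied another way, leaving the outcome unchanged. With phlD alone deleted, that is a real possibility. Even gacA cells can turn outside phloroglucinol into DAPG, which probably lets them go on protecting roots.

That bypass needs the converting enzymes, however, and your deletion removes their genes as well. However much phloroglucinol the compost offers, your derivative cannot finish it. Any native DAPG producers are part of the background in both treatments.

On your supposition, expect more rot with the derivative, though other defences may preserve some protection. Run the comparison as planned. If colonisation is similar and protection turns out equal, with reasonably narrow confidence limits, take the usual reading that the strain's DAPG is probably dispensable under these conditions.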